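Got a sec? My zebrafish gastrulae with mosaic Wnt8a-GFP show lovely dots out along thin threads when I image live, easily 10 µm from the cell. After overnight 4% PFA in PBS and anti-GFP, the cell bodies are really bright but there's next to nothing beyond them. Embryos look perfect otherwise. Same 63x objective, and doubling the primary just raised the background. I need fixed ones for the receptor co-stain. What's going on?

Most likely your fixation is destroying the threads. Those sound like cytonemes, thin actin-based protrusions that carry Wnt8a and often break or retract in ordinary PFA, even when the embryo looks perfect. Bright cell bodies show that the antibody works, so return to your original dilution.

I'd try 4% PFA with 0.1% EM-grade glutaraldehyde, which crosslinks faster, and compare 0.05% and 0.2% on siblings. Dechorionate beforehand, transfer gently into fixative at about 28 °C, and fix for 30 to 60 minutes at room temperature without rocking. Quench autofluorescence with fresh sodium borohydride, 1 mg/ml in PBS, twice for ten minutes, leaving the tubes open because it bubbles. Glutaraldehyde can mask epitopes, so include the receptor antibody in this trial.

If the receptor stain suffers, try 4% PFA in PEM, a buffer that stabilizes the cytoskeleton (start with 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8). A 20 minute PEM fixation preserves cytonemes in sea urchin embryos, but may not in zebrafish, and your larger embryos may need longer. Check for threads on spare embryos first.

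Processing can also strip threads that survived fixation. Skip methanol, acetone and proteinase K, permeabilize briefly in 0.1% Triton, and exchange solutions gently, always leaving the embryos covered. If Triton proves too harsh, try 0.1% saponin throughout the staining.

To find the damaging step, co-inject a membrane marker such as membrane mCherry with the Wnt8a-GFP, then image native fluorescence live, straight after fixation, and after staining. Threads missing straight away implicate the fixative, while later loss points to detergent or handling. If threads remain without dots, the Wnt is being extracted or is too faint, so reduce the detergent and let the cell bodies saturate when imaging. Mount with spacers and take fine z-stacks of superficial cells.

If no condition preserves both the threads and the receptor epitope, image a fluorescently tagged receptor live with Wnt8a-GFP, keeping expression low to limit artificial clustering.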